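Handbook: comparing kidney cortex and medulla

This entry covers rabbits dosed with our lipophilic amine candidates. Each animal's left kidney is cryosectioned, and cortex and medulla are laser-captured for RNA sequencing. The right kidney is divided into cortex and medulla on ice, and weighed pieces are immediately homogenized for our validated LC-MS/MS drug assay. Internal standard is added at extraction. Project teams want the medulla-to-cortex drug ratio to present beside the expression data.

Check first which samples supply the drug concentrations. When they come from laser-captured sections, losses during dissection and incomplete extraction can differ by tissue, and each tissue must be referenced to homogenates before regions are ranked. Here the laser supplies only RNA. The drug values already come from conventional homogenates, so compare them directly, with no microdissection correction.

1. Confirm that calibrators, blanks and quality controls meet the assay's acceptance criteria, and that storage stayed within its validated limits. This establishes that the run performed as intended.
2. Check that each reading lies within the calibrated range. Dilute and repeat high samples, and flag those below the quantification limit, because an unreliable denominator can badly distort a ratio.
3. Convert readings to drug per gram of wet tissue, using the recorded weights and buffer volumes. The pieces differ in size, so extract concentrations alone are not comparable.
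4. Divide medulla by cortex within each rabbit. Pairing removes much of the variation caused by differences in overall exposure between animals.
5. Take the natural logarithm of each ratio and calculate mean ± t × SD / √n, where n is the number of rabbits and t is the 95% two-sided critical value with n − 1 degrees of freedom. Exponentiate to obtain the geometric mean ratio and its interval. Logarithms treat a doubling and a halving symmetrically.
6. Plot individual ratios and summarize each sampling time separately, since the two regions may equilibrate with plasma at different rates.
7. Report the ratios as measured, and state that they come from hand-dissected homogenates. Readers will then know that the drug data describe broader areas than the expression data do. An interval lying wholly above one supports a higher total concentration in the medulla.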